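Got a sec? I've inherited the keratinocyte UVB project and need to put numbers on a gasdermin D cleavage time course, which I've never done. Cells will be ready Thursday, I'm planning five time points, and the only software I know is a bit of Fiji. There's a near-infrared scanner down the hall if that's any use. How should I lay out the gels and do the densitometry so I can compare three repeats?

Run each repeat on its own gel, with all five time points together, and use the near-infrared scanner, since its wide linear range suits quantification. On a 12% or 4–20% gel, load a ladder, an unirradiated control, the five time points, a second unirradiated control harvested at the last time, and a positive control. Make one large batch of that positive control, such as LPS/nigericin-treated THP-1 cells, and freeze aliquots for every gel.

If you haven't inherited conditions, try about 50 mJ/cm² and harvest at 2, 4, 6, 8 and 24 hours. Primary keratinocytes usually respond much better than HaCaT cells. Collect floating cells along with attached ones, because they can hold much of the cleaved protein. Lyse in RIPA with protease inhibitors, boil promptly in sample buffer, and load 20–30 µg per lane.

Before Thursday, check that your antibody detects both full-length GSDMD (about 53 kDa) and the N-terminal fragment (about 31 kDa), and find an 800 nm secondary. Transfer to nitrocellulose or low-fluorescence PVDF, image a total protein stain, then probe overnight at 4°C, starting at 1:1,000, with secondary at 1:15,000. Label membranes in pencil, as ink can fluoresce. A twofold dilution series of one sample will confirm that your loading is in the linear range.

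In Fiji, open the original, unsaturated 16-bit TIFF with bright bands on a dark background. Measure raw integrated density using the same size box for every band, and subtract an identical box of nearby background. Divide the fragment signal by that lane's total protein, then by the equivalent value for the positive control. Avoid fold change over untreated, because dividing by nearly zero magnifies noise. Measure any 43 kDa band separately, since it suggests caspase-3 cleavage during apoptosis.

Plot all three independent experiments with their mean, and treat experiment as a matched factor in any ANOVA. Save some medium too, so you can check LDH release against cleavage.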